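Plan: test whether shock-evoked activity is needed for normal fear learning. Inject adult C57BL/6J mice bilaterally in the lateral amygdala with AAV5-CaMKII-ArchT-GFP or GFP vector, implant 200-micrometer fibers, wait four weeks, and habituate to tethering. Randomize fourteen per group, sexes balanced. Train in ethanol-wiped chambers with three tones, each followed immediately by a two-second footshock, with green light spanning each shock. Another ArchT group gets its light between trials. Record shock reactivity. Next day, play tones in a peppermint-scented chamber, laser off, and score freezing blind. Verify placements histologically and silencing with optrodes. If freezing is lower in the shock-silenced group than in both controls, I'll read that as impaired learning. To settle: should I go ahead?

Lower freezing tomorrow could mean that the mice learned less, felt the shock less, or could not express the memory, so we need to separate those possibilities. Shock reactivity gives us a check on a gross sensory change. Testing with the laser off removes acute suppression of freezing, and the between-trial group should share any lasting harm from ArchT expression or activation.

Green light can warm tissue or become a visible cue that competes with the tone. However, the GFP mice receive the same light at the same moment, so neither effect alone would explain freezing below both controls. Fear of the chamber could also blur the tone response, but changing from ethanol to peppermint reduces that carryover for every group.

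Timing deserves the closest look. If the shock overlapped the tone, we would be silencing part of the auditory response too. Here the shock follows the tone, so light spanning the shock leaves tone processing essentially intact. ArchT can cause rebound firing at light offset, and prolonged proton pumping can disturb pH and transmitter release at terminals. Three pulses of roughly two seconds over cell bodies make the pH problem unlikely, and the optrode recordings would reveal substantial rebound as well as failed silencing.

Virus and light could reach the neighboring basal amygdala, although light falls off steeply below the fiber and histology will show where expression and tips lie. We also suppress background firing along with the shock response, but the between-trial group tests whether an equal interruption at another time matters.

We should go ahead as planned. The remaining risks look small, and if freezing falls below both controls with comparable shock reactivity, we can be reasonably confident that activity in these neurons during the shock is needed for normal fear learning.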